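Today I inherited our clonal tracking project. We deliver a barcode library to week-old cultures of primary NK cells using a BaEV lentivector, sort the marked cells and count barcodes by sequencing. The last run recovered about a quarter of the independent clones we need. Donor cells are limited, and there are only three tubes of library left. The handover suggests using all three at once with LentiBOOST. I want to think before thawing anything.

My clone count depends on how many founder cells get transduced. Tripling the dose probably won't triple that number, and it would leave me no library. The better lever is the medium's thickness. At around 3 cP, rather than the usual 0.8, I can hope for about fivefold more founders. That beats LentiBOOST, which is redundant once the medium is thickened. Our envelope suits this, since NK cells have plenty of BaEV receptors.

I need a 3% stock of approximately 56 kDa methylcellulose. I'll run dilutions through a capillary viscometer at 37°C, multiply each flow time relative to water by 0.69, and interpolate log viscosity to locate 3 cP. That is an optimum, so I won't add extra for luck. The concentration has to be right after cells and library go in. Exposure will last 24 hours with 100 U/mL IL-2, followed by a warm wash.

This has little validation beyond small cultures. I'll pilot it against unthickened wells, count live marked cells nine days later, and lower the dose if needed to keep most founders singly barcoded.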